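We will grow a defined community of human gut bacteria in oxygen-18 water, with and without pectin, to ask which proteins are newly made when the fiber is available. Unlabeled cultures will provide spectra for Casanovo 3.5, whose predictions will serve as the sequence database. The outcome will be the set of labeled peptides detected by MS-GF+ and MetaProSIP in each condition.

Before any search, we will discard every prediction scoring 0.99 or below. We will then run MS-GF+ at a 1% spectrum-level false discovery rate and pass the matches to MetaProSIP.

Retaining more predictions and trusting error control would cost identifications, because looser cutoffs yield fewer labeled peptides in this type of community. In carbon-13 E. coli mock communities, same-mass variants take spectra from reference peptides, although that explanation is unconfirmed for gut cultures. Both conditions will be searched against the same strictly filtered database.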